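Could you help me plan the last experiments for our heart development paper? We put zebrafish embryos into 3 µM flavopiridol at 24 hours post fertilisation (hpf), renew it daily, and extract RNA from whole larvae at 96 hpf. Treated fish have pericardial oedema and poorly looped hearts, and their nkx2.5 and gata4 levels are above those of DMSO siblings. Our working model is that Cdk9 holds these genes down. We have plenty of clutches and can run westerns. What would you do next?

Test the sign of your model first, by measuring the transcripts and kinase activity shortly after dosing. Under this regimen, Ser2 phosphorylation on RNA polymerase II can be back to normal by 96 hpf, and gata4 can pass from reduced to elevated. Your larvae may no longer have low Cdk9 activity. Their hearts do not settle the matter, because defects can outlast inhibition.

1. Freeze treated and DMSO siblings at 26, 30, 48, 72 and 96 hpf, with separate pools for RNA and protein. Give priority to the early collections and the endpoint.
2. Probe every time point for phospho-Ser2, Cdk9 and a loading control. Add total polymerase II if you have a suitable antibody, or acknowledge that polymerase abundance could explain a change.
3. Express normalised phospho-Ser2 as treated divided by same-age DMSO. A dip followed by a return towards one points to adaptation. Cdk9 may rise as well, but that varies between labs, so compare the two curves and rely on phosphorylation.
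4. Read each gene's direction from the first collection in which the ratio is clearly below one. An early decrease argues that Cdk9 supports expression. A subsequent increase may be rebound, which can happen even with phospho-Ser2 still suppressed.
5. Confirm the direction genetically, since flavopiridol has other targets. Quantify Cdk9 protein, because a morpholino can remove most of the message and little of the protein.

The evidence for recovery is limited to semi-quantitative blots of whole larvae at one dose. It does not establish that recovery drives the increase or that the heart does the same, so examine isolated hearts if your claim is cardiac.

If you must submit now, describe a response to prolonged flavopiridol. Say that activity may have returned and that the increase may be compensatory, and leave out the claim of repression.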